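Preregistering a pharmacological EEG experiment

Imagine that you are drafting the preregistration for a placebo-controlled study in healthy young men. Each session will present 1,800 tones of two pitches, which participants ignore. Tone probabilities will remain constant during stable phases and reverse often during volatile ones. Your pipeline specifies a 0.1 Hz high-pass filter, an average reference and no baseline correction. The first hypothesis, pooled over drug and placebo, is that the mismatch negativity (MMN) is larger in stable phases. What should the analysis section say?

A hurried analysis could report an excellent MMN and wrongly conclude that volatility leaves it unchanged. The conventional rule counts a pitch change only after five or more identical tones and uses a run's sixth tone as the standard. With this pipeline it captures the overall MMN strongly, yet sometimes misses the stable–volatile difference, at around 200 ms, in tests corrected across sensors and times.

The likely explanation is noise from scarce trials and leftover slow drift. Expect that rule to leave only about 120 deviants from the whole sequence, which must then be divided between phases. A two-repetition minimum with matched standards detects the difference without any change in preprocessing. Specify it as follows.

1. For every tone, count the consecutive identical tones immediately before it. This is its preceding run length.
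2. Exclude tones whose preceding run length is below two.
3. Label each remaining tone a deviant if its pitch changes, and a candidate standard if its pitch repeats.
4. At each preceding run length, subsample the candidates until they equal the deviants in number. Every deviant following three identical tones, for instance, is balanced by one standard following three.
5. Average the retained trials by type and phase for each session, and subtract standard from deviant.
6. Test the stable MMN against the volatile MMN, correcting across all sensors and times.

Step 4 is essential to the specification. Candidates greatly outnumber deviants, and the benefit is established only with the matching. The price of admitting short runs is a less specific definition of deviance.

The known advantage concerns the stable–volatile comparison pooled across drug and placebo, so it gives no assurance of revealing a drug effect. For your first hypothesis, enter all six steps in the preregistration before recording begins.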